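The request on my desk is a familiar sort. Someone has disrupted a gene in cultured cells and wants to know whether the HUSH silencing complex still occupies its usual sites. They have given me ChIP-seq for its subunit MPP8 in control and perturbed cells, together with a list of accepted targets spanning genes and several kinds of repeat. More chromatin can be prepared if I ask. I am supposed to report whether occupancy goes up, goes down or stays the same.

I should get TASOR profiled in every condition and break down the MPP8 changes by TRIM28 co-occupancy. TASOR defines HUSH, whereas MPP8 has a separate presence on chromatin, particularly at TRIM28-bound LTR elements. Even on an accepted target, that second pool can grow enough to disguise loss of the complex.

I will request endogenously tagged TASOR, given its difficult antibodies. In controls, I will separate doubly bound peaks from MPP8-only peaks, and then group targets by TRIM28, H3K9me3 and repeat family. I will not filter on H3K9me3 or merge LINE-1s with LTRs.

My statistic is log2(perturbed/control) of normalized signal, per subunit and group. When TASOR drops and MPP8 increases, I will write that HUSH is reduced and independent MPP8 binding has grown. I will look for the same increase at MPP8-only sites with TRIM28 as an internal check. Immunoblots, co-immunoprecipitation and LINE-1 ORF1 levels will address abundance, assembly and function.

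If TASOR proves unobtainable, my report covers MPP8 only and leaves HUSH at TRIM28-bound sites an open question.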